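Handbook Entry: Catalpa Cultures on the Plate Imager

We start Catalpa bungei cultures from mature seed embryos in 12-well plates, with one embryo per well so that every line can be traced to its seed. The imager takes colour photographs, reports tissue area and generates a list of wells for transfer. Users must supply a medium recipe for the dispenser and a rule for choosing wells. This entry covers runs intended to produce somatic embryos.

Most users would dispense 2,4-D with a trace of cytokinin and pick the largest calli. With these embryos, expect that to select brown tissue that soon dies.

1. Dispense MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA), because dominant cytokinin gives green callus on upwards of half the explants. Higher BA can increase browning.
2. Keep plates dark at 25°C. Separate emerging organs into labelled wells of the same medium to preserve traceability.
3. Classify callus as green, yellow or brown on day 20, because area alone counts dying tissue as success.
4. Pick green, compact callus even without visible embryos, since it becomes embryogenic later.
5. Grow it under 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA to obtain yellow-green callus.
6. Shift this to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, because tissue left on DKW is unlikely to turn embryogenic.
7. Track a few plates to embryos for each seed lot, as the recipe is not established across genotypes.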